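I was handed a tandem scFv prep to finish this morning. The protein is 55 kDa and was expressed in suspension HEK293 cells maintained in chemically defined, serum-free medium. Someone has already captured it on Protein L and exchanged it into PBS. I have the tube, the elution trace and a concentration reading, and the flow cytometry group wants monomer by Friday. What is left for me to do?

An eluate like this contains whatever the resin retained from the harvest. With bovine serum or plasma, that can include IgG, albumin–product complexes and kappa chains that follow the monomer through size exclusion. I would then consider passing it through Protein G to trap the IgG.

These cells grew without serum, so those bovine proteins have no source, and another column would only cost product. I'll go straight to Superdex 200, check the fractions on reduced and nonreduced gels, and pool the monomer clear of the dimer shoulder.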